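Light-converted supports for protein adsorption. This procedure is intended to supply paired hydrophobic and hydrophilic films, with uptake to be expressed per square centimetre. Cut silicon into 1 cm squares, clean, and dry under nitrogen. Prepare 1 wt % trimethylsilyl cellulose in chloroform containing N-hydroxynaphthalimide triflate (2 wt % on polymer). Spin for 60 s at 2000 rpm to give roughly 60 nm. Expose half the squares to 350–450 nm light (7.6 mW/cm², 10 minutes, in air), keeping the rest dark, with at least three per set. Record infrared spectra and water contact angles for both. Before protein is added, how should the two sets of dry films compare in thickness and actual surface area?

Trimethylsilyl cellulose is hydrophobic because bulky silyl groups cap most of its hydroxyls. On illumination, the naphthalimide triflate releases triflic acid, which catalyses hydrolysis of the silyl ethers using moisture from the air. The groups leave as volatile trimethylsilanol and hexamethyldisiloxane, and the regenerated cellulose chains pack closely through hydrogen bonding.

This removes much of the film. A highly substituted repeat unit weighs roughly 340–380 g/mol, against 162 g/mol for cellulose, and the product is also denser. Because the coating is anchored to rigid silicon, the lost volume appears almost entirely as a fall in thickness.

Shrinkage could add area if it left pores or steep wrinkles, but films this thin normally collapse into a smooth, continuous layer. As a rough illustration, undulations rising 1–2 nm over 20 nm would add less than 1% to the area, too little to affect an uptake comparison.

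The dark films should therefore remain about 60 nm thick, while the exposed films should fall to roughly 20–30 nm, or somewhat more if conversion is incomplete. Loss of the Si–CH₃ band near 1250 cm⁻¹, growth of the O–H band and a lower contact angle will show how far conversion has gone. Both dry sets should have essentially the same actual surface area, about 1 cm² per coated face, so use the geometric area for both.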